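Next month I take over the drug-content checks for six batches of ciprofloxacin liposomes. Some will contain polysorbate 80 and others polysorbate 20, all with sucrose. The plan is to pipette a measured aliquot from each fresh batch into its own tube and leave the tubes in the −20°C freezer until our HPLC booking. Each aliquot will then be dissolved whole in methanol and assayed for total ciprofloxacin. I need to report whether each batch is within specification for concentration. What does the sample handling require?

The combination of surfactant and a freezer makes me pause. When these liposomes are frozen with polysorbate 20, some drug ends up outside the vesicles, and in bench experience polysorbate 80 leaves agglomerated lipid even with sucrose. Freeze-thaw also slows early release of the drug that stays inside. If these tubes were meant for release testing or for measuring encapsulation, I would have to account for all of that.

But each aliquot goes into methanol whole. Drug that has leaked is still in the tube, and so is drug caught in a clump of lipid. Once everything dissolves, its earlier location makes no difference to the total. Ordinary freezing is fine, and my effort belongs in accurate sampling and complete recovery.

1. I will mix each fresh batch before pipetting, take replicate aliquots, and record their exact volumes.
2. I will cap and label the tubes and put them in the −20°C freezer.
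3. On the assay day, I will thaw them at room temperature and add methanol directly to each original tube, so that any deposit is included.
4. I will mix until the contents have fully dissolved, transfer everything to a volumetric flask with rinses of the tube and cap, and make up to volume.
5. I will dilute into the calibration range as our HPLC procedure specifies, and run the samples with ciprofloxacin standards and a blank.
6. I will multiply each measured concentration by the overall dilution factor, calculated from the original aliquot volume, and average the replicates.

A cloudy tube at thawing will be no reason to discard a sample, since all of its contents are going into the assay. I need neither liquid nitrogen nor a change of surfactant for this job. I will use the ordinary freezer and compare each batch's total concentration directly with its specification.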